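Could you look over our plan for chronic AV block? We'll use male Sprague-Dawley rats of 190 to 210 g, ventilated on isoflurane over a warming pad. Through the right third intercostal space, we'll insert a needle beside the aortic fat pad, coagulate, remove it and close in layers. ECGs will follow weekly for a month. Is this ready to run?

I'd change one step first. You are heating metal inside tissue and then pulling it free. Tissue cooks onto an embedded electrode and rips when it moves, and in the heart that can mean bleeding to death within the hour. You could lose much of the group before the first weekly ECG.

Lasting block doesn't need a puncture. Polish a 0.8 mm wire to a smooth dome and lay its tip on the myocardium between the fat pad and aorta, clear of the vessel. Don't substitute a 2 mm tip, which usually catches the aorta and kills the rat. Give 25 W for 3 seconds in coagulation mode, and watch closely for two hours. Experience differs between labs, so try a few animals first, recording bleeding and four-week block for every one.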